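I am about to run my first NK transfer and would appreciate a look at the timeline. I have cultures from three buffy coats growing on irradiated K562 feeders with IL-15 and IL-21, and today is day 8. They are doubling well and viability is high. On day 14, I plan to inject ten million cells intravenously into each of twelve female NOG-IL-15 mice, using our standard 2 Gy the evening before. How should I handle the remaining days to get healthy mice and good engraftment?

Most people would keep topping up IL-15 to the end, since NK cells depend on it. Unfortunately, that delivers activated cells, and with some donors the recipients lose a lot of weight by the second day. A short spell without cytokines can spare the mice and still give equally good engraftment.

Build up spare cells now. On day 10, irradiate at 0.9 Gy, confirming the dose on your machine, because even 1.5 Gy can be too toxic for NOG-IL-15 animals. Day 12 matters most: wash all three cultures and return them to medium containing no cytokines whatsoever. Keep a small aliquot fed for comparison. On day 14, count live cells again and inject. Relative to the fed aliquot, CD69 should be lower while CD16, NKp46, NKG2D and CD38 remain.

This rests on little evidence and other groups' experience is uneven, so treat the run as a pilot and reserve some mice for irradiation alone. Take weights before irradiation, at injection and every day thereafter, and track human NK cells in blood weekly. Should the cells still cause losses, try up to four days of withdrawal if they stay viable.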